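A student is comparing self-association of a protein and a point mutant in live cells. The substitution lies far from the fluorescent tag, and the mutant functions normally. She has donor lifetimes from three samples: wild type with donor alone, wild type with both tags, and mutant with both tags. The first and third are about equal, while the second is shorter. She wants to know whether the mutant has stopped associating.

**Do these samples establish lost association?**

No. Despite normal function, a distant mutation can lengthen the donor's unquenched lifetime enough that real FRET merely brings it back to the wild-type baseline.

**Which sample is missing?**

She needs the mutant with donor alone, imaged alongside its two-tag sample in the same compartment with the same settings. Such shifts are poorly understood, so every variant needs this check.

**How should she then calculate transfer?**

She should use E = 1 − τ(mutant, both tags)/τ(mutant, donor alone), with both lifetimes amplitude-weighted.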